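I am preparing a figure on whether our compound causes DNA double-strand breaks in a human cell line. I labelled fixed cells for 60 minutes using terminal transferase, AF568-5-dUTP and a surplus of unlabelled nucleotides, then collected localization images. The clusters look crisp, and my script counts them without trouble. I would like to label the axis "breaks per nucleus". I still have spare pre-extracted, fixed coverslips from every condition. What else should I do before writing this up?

Restain the spares before trusting those numbers. Crisp clusters tell you nothing about ends that received no dye. Your surplus nucleotides were probably incorporated much more quickly than the bulky label, and an hour gave it little chance to reach every tail. You cannot correct the counts afterwards, because the shortfall is unknown.

1. Make the label the majority nucleotide. Per coverslip, use 100 µL of reaction buffer with 50 µM dye-dUTP, 10 µM dNTPs in total and around 4 µL of kit transferase.
2. Allow a full 12 hours at 37 °C, protected from light and evaporation. These first two changes matter most.
3. Rinse three times with PBS, block for half an hour and stain for Ku or MRE11.
4. As the recipe is only roughly optimized, test neighbouring times and dNTP levels on equally damaged cells. You want background-subtracted counts to stabilize while the minus-enzyme control stays low.
5. Verify specificity in fresh cultures. Break induction should raise overlap with the repair marker, whereas four hours of 1 mM hydroxyurea should not.

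Even then, label the axis "detected clusters per nucleus".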